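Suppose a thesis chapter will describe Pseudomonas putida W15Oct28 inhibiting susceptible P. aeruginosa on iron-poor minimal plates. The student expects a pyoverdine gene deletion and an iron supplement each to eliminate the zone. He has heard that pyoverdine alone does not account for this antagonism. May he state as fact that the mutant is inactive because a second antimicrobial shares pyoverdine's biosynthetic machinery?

Apply purified pyoverdine at the producer's level, alone and beside the mutant, before writing about any inhibitor.

**Question 1. How should he do this, and why?**

He should activate C18 with methanol, rinse it with water and load filtered supernatant from iron-poor casamino acid medium. He then washes with water, elutes with 70% acetonitrile, dries off the solvent and verifies purity by HPLC. The assay uses his original agar and indicator, with solvent and iron-loaded controls.

Iron sequestration is credited only if pyoverdine alone recreates the zone and loading it with iron cancels the effect. Activity confined to the mutant's side calls for investigating growth rescue, signalling and synergy. His planned tests cannot substitute, because iron represses the same pathway that he deletes.

**Question 2. How should he pursue the unexplained activity?**

He should measure pyoverdine and inhibition in regulatory mutants and in low-iron M9-glucose and casamino acid cultures, comparing extracts on one agar. Plentiful pyoverdine without inhibition shows insufficiency without excluding a contribution.

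Next he should extract wild-type and mutant supernatants in parallel with 0.4 volumes of ethyl acetate and separate them by reversed-phase HPLC. A hold at 100% acetonitrile recovers compounds that may emerge nowhere else. Every fraction and the aqueous phase need assaying, and a litre may yield less than a milligram. Finally, he should delete other candidates, such as lipopeptide genes. A reduced but surviving zone suggests multiple contributors.

**Question 3. Can shared machinery be stated as fact?**

No. Highly hydrophobic fractions do inhibit on their own, and a separate antimicrobial dependent on the pyoverdine pathway is the likely explanation. Shared machinery is just one possible link, as is signalling. The mutant might instead be too iron-starved to make the compound. He should state that inhibition requires the gene and low iron, call the dependence likely, and present shared machinery only as a possibility.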